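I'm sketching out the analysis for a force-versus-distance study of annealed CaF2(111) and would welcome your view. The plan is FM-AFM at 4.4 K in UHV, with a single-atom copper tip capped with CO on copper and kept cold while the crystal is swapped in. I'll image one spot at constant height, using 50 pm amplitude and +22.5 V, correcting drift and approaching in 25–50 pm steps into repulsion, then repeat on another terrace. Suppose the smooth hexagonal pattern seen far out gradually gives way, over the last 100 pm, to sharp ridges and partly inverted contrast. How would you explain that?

I start with what the tip feels. Far out, the ionic lattice produces an electrostatic field whose finer spatial components decay fastest, leaving a smooth hexagonal pattern. Closer in, Pauli repulsion rises steeply, especially over the protruding fluoride ions. The CO is also a soft lateral spring, so it starts to tilt away from them.

Could the exchange or close scanning have altered the apex? CO on copper is stable when kept this cold, and loss during the swap would affect the whole series. Loss or rearrangement during scanning would usually give an abrupt jump and a persistent change, which fits poorly with gradual sharpening over 100 pm. I would retract and check that the smooth pattern returns, with the second terrace providing another check.

I also wonder about the 22.5 V. Across a bulk insulator, much of that voltage drops within the crystal, and its force mainly adds a slowly varying background. Together with any residual charge from annealing, it could offset the frequency shift, but it would hardly create sharp, lattice-periodic ridges over so short a range.

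I would explain the change as a crossover from electrostatic imaging to Pauli repulsion with CO bending. The ridges mark where the CO switches sideways between neighbouring potential minima, so they do not represent bonds. Contrast partly inverts because repulsion overtakes attraction at different heights over different sites, while deflection relieves the vertical stiffness above protruding ions. A flexible probe-particle model including electrostatics should reproduce that sequence.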